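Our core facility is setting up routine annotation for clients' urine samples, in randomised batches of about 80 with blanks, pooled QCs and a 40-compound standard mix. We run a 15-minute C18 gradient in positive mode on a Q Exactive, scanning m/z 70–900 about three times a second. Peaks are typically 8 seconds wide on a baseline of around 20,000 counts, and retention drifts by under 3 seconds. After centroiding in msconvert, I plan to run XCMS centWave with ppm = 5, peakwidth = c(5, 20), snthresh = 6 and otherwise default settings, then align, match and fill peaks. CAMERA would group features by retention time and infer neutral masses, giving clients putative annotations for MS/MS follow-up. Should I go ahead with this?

Your peak-picking settings suit the data. An 8-second peak gets about 24 scans and sits comfortably within your width range, while 5 ppm is reasonable for Orbitrap scan-to-scan scatter. The default prefilter of 100 counts will reject almost nothing at your baseline, but that should mainly cost computing time, since the signal-to-noise threshold still applies. Filling can assign background intensity to absent compounds, which your blanks will help expose.

The matching step deserves more attention because it also merges features. If you keep the density method's defaults, a 30-second bandwidth and 0.25 m/z bins, you risk combining isomers and near-isobars that the instrument separated cleanly. With drift under 3 seconds, that tolerance buys you nothing.

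My larger concern is that the electrospray source breaks molecules as well as ionising them. Urine is rich in glucuronides, sulfates and amino acid conjugates, whose fragments can pass for free metabolites. Hippurate, for instance, readily gives m/z 105. A client's MS/MS could then appear to confirm a compound that was made in the source. Retention grouping keeps such fragments with their parents, but it also gathers unrelated compounds, especially near the solvent front, where chance mass differences can produce false neutral masses. I am fairly sure both will occur, though I cannot say how often, and a clean 40-compound mix will understate the crowding. Fortunately, ions from one molecule should rise and fall together across your 80 urines.

Go ahead with centWave as written, and set matching to about bw = 3 and binSize = 0.01. Then run CAMERA's groupCorr before adduct assignment, using both peak shape and across-sample correlation on dilution-normalised intensities, so that clients receive each putative mass with its correlated ions and can choose the likely parent for MS/MS.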